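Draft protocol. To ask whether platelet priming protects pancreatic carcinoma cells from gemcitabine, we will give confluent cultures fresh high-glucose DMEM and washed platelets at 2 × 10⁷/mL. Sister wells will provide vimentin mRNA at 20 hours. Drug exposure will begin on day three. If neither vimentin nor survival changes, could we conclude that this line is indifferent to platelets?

Comments. The draft assumes that an easily triggered material stays ready while passing through the culture fluid. Where the fluid can trigger it first, a negative result may describe the delivery as much as the recipient.

DMEM supplies about 1.8 mM calcium, which can dampen platelet-induced EMT expression, probably by letting platelets activate too soon. Priming could therefore be underestimated, and any protection that depends on it missed. Indifference would not follow. Partial chelation can restore a stronger response, though support is limited and its effect on drug survival is unknown. Please add these steps first.

1. Prepare wells for 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, each with buffer, platelets or 20 ng/mL TGF-β.
2. Add the EGTA immediately before the platelets.
3. Rinse and measure vimentin at 18–20 hours. Look for a peak near 2 mM, as induction can almost vanish above 3 mM.
4. Select the strongest induction that leaves baseline, attachment and the TGF-β response intact.
5. Use that dose in both primed and unprimed wells of the drug experiment.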